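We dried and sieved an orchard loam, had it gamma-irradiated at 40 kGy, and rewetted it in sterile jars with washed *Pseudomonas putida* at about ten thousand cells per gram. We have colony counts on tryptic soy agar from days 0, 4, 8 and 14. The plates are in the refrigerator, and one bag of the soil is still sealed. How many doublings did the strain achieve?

Each colony arises from something alive in the jar that can grow on the agar. The count is therefore N = I + S, where I is the inoculant and S is descended from radiation survivors.

Taking N as I assumes S is zero, but dry soil can retain viable organisms such as *Deinococcus* even after high doses. Once wet, they can feed on dead biomass. With doubling time d, S = S0 × 2^(t/d), so twenty doublings would turn an undetected five cells per gram into about five million. How often this matters is poorly known, so check your own soil.

Rewet replicate portions from the sealed bag without inoculum, incubate them identically and plate on the same days. Keep these plates at least a week and report the detection limit. Identify each colony type on the saved plates by strain-specific PCR to estimate the inoculant fraction f.

Since I = fN, net doublings equal log2(fN/N0), where N0 is the day-zero inoculant count and both counts are per gram of dry soil. Unchecked, N is only an upper bound on recoverable inoculant.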